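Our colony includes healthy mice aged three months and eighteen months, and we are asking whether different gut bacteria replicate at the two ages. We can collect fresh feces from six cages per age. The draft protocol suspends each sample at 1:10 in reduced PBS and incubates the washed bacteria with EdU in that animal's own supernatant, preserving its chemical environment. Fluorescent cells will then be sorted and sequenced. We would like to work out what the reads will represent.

Trace a read backward. It comes from a sorted cell, which was fluorescent because it incorporated EdU, which required DNA synthesis in the tube. For each taxon, approximately:

Positive cells = cells present × fraction synthesizing DNA in the medium × probability of detectable labeling.

If the medium drives the middle term toward zero, both ages give background. Expect this with tenfold-diluted supernatant, which yields essentially no labeling, probably because it cannot support replication. Longer sorting cannot compensate. Replacing half the supernatant with BHI broth brings labeling close to that in pure broth.

The procedure follows, with everything anaerobic until fixation.

1. Disperse feces 1:10 in PBS with 1 mg/mL L-cysteine. Clear debris at 700 × g for one minute.
2. Pellet cells at 6,000 × g for three minutes. **Combine the supernatant 1:1 with autoclaved, reduced BHI containing hemin.**
3. Wash and resuspend the cells in reduced PBS, then dilute them 1:10 into the mixture.
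4. Give 20 µM EdU for three hours at 37°C. Run no-EdU and pure-broth controls.
5. Fix in 40% ethanol, click all tubes with 5 µM far-red azide, wash, and add SYBR Green.
6. Divide positives by DNA-stained cells and subtract the no-EdU fraction. Estimate sorting time as target count / (labeled fraction × event rate × recovery).
7. Sequence the starting community, incubated community, positives and sheath fluid.

The equation also limits the interpretation. Incubation changes its first term, so compare positives with the incubated community. Broth changes its second, so an age difference concerns replication potential under these conditions. Its third can be near zero in growing Bacteroides or Akkermansia, so verify labeling before interpreting an absence.

Support for the ratio comes from one laboratory. Pilot both ages, and suspect the medium if only pure broth labels.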